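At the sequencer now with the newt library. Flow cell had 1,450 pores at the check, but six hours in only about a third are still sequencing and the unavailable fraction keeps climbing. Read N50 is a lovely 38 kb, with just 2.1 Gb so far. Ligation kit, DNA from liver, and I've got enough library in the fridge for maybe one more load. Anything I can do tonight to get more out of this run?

Do a nuclease wash and reload tonight. Your pores are most likely blocked by long DNA, and washing often recovers many of them.

1. Pause the run. With so little spare library, draw off the loaded one using Nanopore's library recovery protocol and refrigerate it.
2. Use the Flow Cell Wash Kit with the full hour's incubation, keeping air off the array.
3. Prime again, load your reserve and resume.
4. When blocking builds up again, wash and load the recovered library.

If the next pore scan barely improves, suspect liver contaminants such as glycogen. Let it run, then clean up the DNA or extract from blood, shearing to about 20 to 25 kb for better yield.

Without a wash kit, keep running and save your reserve, since reloading alone won't unblock pores.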